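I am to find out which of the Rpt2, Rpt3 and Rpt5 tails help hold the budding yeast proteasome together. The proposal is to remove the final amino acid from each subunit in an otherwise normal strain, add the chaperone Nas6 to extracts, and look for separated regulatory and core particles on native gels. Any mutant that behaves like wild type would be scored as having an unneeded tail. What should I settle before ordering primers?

The length of the deletion matters most. Losing one residue makes Rpt3 and Rpt5 proteasomes sensitive to Nas6, but the matching Rpt2 mutant can look as resistant as wild type. Removing Rpt2's whole three-residue HbYX motif does reveal dissociation, though less than for the other two. The proposed scoring could therefore make me discard a tail that contributes.

Taking off three residues is no more work, and each of these yeast mutants retains enough 26S to assay. I will make extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, add 0, 0.1 or 1 μM Nas6, and immunoblot 4% native gels, since peptidase activity alone can understate assembly. Each strain needs its own untreated lane, especially Rpt3, whose mutants already accumulate free particles.

For controls, ATPγS added before Nas6 should almost abolish dissociation, and Rpn14 will be my negative control protein. Hsm3 would split even wild type.

I will order primers that remove all three residues from each tail.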